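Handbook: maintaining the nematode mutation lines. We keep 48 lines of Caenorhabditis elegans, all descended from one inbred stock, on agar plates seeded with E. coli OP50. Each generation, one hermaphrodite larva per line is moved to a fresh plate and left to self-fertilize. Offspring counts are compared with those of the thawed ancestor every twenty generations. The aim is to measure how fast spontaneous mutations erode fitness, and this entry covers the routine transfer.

Picking position matters when a line passes through a microbial colony. Many divisions separate the bottlenecks, so mutants can be favored in the starved center or at the growing edge, and the colony needs mixing before transfer. Here each line passes through one animal every generation. No such regional subpopulations develop, and the bacteria are only food. Ordinary single-worm transfer is correct.

1. Mark the plate before looking, and take the larva of the proper stage nearest the mark. This keeps you from favoring large or lively animals.
2. Move it with a flamed, cooled pick, and confirm that no eggs or other larvae came along. Extra founders would allow competition.
3. Keep the previous plate at a cooler temperature. If the founder dies or is sterile, substitute a sibling and log it, since substitutions hide the most severe mutations.
4. Record the generations completed by each line, because slow lines fall behind.
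5. Assay lines and ancestor side by side so that they share conditions, and report the change per generation.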